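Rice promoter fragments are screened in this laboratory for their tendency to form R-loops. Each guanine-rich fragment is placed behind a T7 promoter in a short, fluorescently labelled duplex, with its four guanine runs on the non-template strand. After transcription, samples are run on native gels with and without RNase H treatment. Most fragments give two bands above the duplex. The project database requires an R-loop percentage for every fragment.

1. **Score the undigested lane.** Use R-loop % = 100 × (faster + slower shifted band) / total lane DNA signal. R-loops containing a DNA G-quadruplex can partly survive mild RNase H treatment, so counting only lost signal especially penalises short-loop fragments.
2. **Preserve the complexes.** Quench unheated in 10 mM EDTA and 0.08% SDS to release polymerase. Run 10% native gels at 4 °C and excite the dye directly.
3. **Substitute 1 mM ITP plus 4 mM GMP for GTP.** Inosine weakens hybrids, so both bands should vanish.
4. **Separately substitute 7-deaza-GTP plus GMP.** Only the slower band should vanish, because its quadruplex includes RNA.
5. **Load a quadruplex-only marker.** Cool DNA from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. Bands that match it or persist with ITP may lack RNA and need further evidence.
6. **Check your enzyme.** Findings on resistance differ among laboratories, so run digestion time courses at 25 °C and 37 °C beside the marker.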